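Bright nuclei in a fungus carrying a fluorescently tagged transcription factor seem to show that the factor is still there. However, the tag can survive its partner's destruction and go on shining, so intact protein needs separate measurement. Any durable marker can be found where its original owner is absent.

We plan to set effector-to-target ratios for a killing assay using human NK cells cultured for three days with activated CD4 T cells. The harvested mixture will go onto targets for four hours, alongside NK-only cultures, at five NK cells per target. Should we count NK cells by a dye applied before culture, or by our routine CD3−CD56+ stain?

The routine stain treats a protein as proof of the cell that made it, despite days of opportunity for separation. CD3 resembles the surviving tag, except that it changes cells. NK cells acquire it from touching T cells and also stain weakly for CD4. Strict exclusion undercounts them, so we would add too many and could mistake the extra killing for greater potency. Use the dye.

1. Label NK cells with CFSE before mixing, including controls, and reserve a different colour for targets.
2. At harvest, disperse a counting aliquot with EDTA and pipetting.
3. Select live, dye-positive singlets, allowing for division, and confirm NK markers.
4. Retain CD3-dim and CD4-dim events, excluding those as bright as the well's T cells.
5. Calculate every ratio from this inclusive count.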